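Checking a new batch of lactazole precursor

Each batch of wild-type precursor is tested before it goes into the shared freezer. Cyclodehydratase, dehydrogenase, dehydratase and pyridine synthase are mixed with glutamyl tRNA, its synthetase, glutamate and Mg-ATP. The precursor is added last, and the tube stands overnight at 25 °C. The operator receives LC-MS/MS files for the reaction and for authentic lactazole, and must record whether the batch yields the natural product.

1. Expect native lactazole. Products one water light or heavy dominate when enzymes are added in stages, but this precursor meets them all at once, so the usual prediction holds.
2. Extract the doubly charged ion at m/z 701.20, since this should be the main product. The routine traces 9.005 to either side should be negligible.
3. Check for released leader amide and leftover linear peptide, because these show how far conversion went.
4. Pass the batch if retention time and fragmentation match the standard, since together they establish identity.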